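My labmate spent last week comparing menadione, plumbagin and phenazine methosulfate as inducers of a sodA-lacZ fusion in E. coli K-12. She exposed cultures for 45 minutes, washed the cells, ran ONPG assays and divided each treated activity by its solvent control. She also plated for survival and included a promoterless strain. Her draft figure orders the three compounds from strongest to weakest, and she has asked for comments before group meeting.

The order is not yet supported, because each bar reflects both promoter activity and whatever that oxidant did to the reporter. A strong inducer that damages β-galactosidase can finish last. Surviving cells can contain inactive enzyme, the solvent control never meets the oxidant, and the promoterless strain has almost no activity to lose. Washing repairs nothing.

She should rebuild the figure from quantitative RT-PCR of sodA and lacZ in three or more independent cultures, with controls lacking reverse transcriptase. Subtracting a stable reference's Ct from each target's gives ΔCt, and induction is 2^(ΔCt solvent − ΔCt treated) if amplification is nearly perfect.

Her doses may be harmless, but too little is known to assume so. To keep the enzyme ranking, she needs two checks for every compound. First, she should expose untreated LacZ extract for 45 minutes without reducing agent and compare it with solvent-treated extract. Second, she should dose an unregulated fusion strain and see whether activity drops relative to lacZ mRNA. Any loss beyond replicate variation means retesting at a lower dose or ranking all three by transcript.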